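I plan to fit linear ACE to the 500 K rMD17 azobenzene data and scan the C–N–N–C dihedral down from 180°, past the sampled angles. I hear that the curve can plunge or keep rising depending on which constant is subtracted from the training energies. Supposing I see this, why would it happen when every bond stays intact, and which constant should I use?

The effect is real, and the one-body term causes it. Mean-referenced ACE drops unphysically beyond the sampled angles, whereas ACE referenced to isolated atoms stays sensible much further, somewhat overestimating DFT. How that term improves the torsion is still unexplained. It guarantees the right energy for separated atoms, but your atoms never separate, so don't present that as the explanation. Compute isolated-atom energies with the dataset's settings, fix the one-body terms to them, and fit energies and forces jointly without recentering. Keep that model despite its slightly larger test error.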